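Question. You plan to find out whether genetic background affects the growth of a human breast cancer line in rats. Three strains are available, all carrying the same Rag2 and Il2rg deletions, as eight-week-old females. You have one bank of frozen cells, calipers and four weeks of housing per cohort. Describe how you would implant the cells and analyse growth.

Model answer. Unequal rejection by lymphocytes is the obvious concern, but the shared deletions remove T, B and natural killer cells from all three strains.

The harder problem is that a question about whole animals will be answered by a graft that occupies one tissue. A graft responds to its immediate surroundings, so hosts that differ in one location can look alike in another. Here, a single implantation site could understate differences among the rats, and we might wrongly call them interchangeable.

In rats this is only a suspicion. In mice, limited evidence with MDA-MB-231 cells shows that strain differences can be detectable only under the skin, while the effect of a host stromal gene can be detectable only in the mammary fat pad. Neither site reveals everything.

I would therefore randomize rats within each strain to flank or fat pad, matching cell preparation and dose. A pilot would set group sizes and a comparison day before ulceration. I would model log volume against strain, site, time and their interactions, with rat as a random effect, test the strain-by-site interaction, and give strain ratios with confidence intervals for each site. Any null would be reported for that site, dose and time alone.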